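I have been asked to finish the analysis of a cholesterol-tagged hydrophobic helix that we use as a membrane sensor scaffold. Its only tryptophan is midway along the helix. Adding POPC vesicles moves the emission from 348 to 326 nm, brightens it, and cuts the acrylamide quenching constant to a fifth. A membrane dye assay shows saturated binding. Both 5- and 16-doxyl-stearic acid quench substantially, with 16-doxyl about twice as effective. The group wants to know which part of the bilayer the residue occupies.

A buried tryptophan usually responds to both doxyl probes, because each label moves through a broad range of depths and those ranges overlap. That mobility causes trouble when an anchored peptide is quenched by 16-doxyl alone. The deep label may then be reaching up to a residue in water, and its nominal position says nothing about depth.

Here both probes quench. The brighter, bluer emission and strong protection from acrylamide agree with insertion, and binding is established. I can use the ordinary depth comparison on the data I have.

First, I'll subtract the matching vesicle blanks and correct the intensities for dilution and any inner-filter absorption. I'll make sure the two series used the same lipid and peptide concentrations.

Second, I'll express each quencher as its concentration in the membrane, allowing for partitioning. Equal amounts added to the cuvette need not give equal amounts in the bilayer, and the comparison depends on having the same scale for both.

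Third, I'll fit each series to I₀/I = 1 + Ksv[Q], where I₀ is the intensity without quencher, I is the intensity with it, and [Q] is that membrane concentration. If a plot curves, I'll use its initial linear region and say so. Replicates will give me the uncertainty in each slope.

Fourth, I'll compare the constants. The 5-doxyl label mainly samples the upper chains, just beneath the headgroups, and the 16-doxyl label lies deeper on average. If the twofold advantage survives the corrections, the tryptophan belongs in the deeper region.

Finally, I'll report both constants alongside the spectra and acrylamide result, and draw the residue in the hydrocarbon core, toward the bilayer center. I'll show its position as a band, since both the helix and the labels move. No additional experiment is needed to answer the group's question.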